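Detergent partitioning is meant to reveal whether a protein carries a lipid anchor, which draws it out of water. Clumped proteins partly fail to move until they are unfolded, probably because their anchors face inward. More generally, a test that needs a molecular handle overlooks molecules whose handle is enclosed.

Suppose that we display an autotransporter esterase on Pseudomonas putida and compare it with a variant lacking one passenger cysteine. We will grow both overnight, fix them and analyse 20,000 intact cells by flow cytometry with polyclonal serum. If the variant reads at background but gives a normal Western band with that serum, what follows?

Presence is again being judged through a handle, on molecules that may be packed differently, and packing can lower the signal without lowering the amount.

| Partitioning | Cytometry |
|---|---|
| Lipid anchor | Passenger epitopes |
| Clumping | Possibly altered fold |
| Unfolded sample | Western sample |
| False "no anchor" | False "no export" |

Failed export therefore doesn't follow. One substitution can make an exported, working passenger unstainable by a serum that still detects it on blots, apparently by hiding epitopes. For this esterase, that is a suspicion to check. Unfolding alone loses location, so first treat intact, unfixed cells with proteinase K, starting at 20 µg/mL and 37°C. Stop digestion and blot beside untreated cells. Loss of the passenger, with a protease-sensitive periplasmic control preserved, would show surface exposure.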